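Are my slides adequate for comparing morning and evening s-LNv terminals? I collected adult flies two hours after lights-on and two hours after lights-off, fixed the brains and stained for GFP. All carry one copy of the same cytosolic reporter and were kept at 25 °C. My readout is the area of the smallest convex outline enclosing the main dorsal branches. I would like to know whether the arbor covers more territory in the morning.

Best answer: Your outline is set by the main branches, so you are measuring gross spread, and fixed brains are suitable for that.

Fixation becomes a problem in these neurons when someone wants to count the thin filopodia on the boutons. Those are lost even from brains that look well preserved, and they have to be counted in freshly dissected, unfixed tissue. They do not define your outline, so go ahead with the slides you have.

1. Confirm that both collections had the same fixation, staining and mounting, with spacers under the coverslip. Squashing a brain can change its apparent spread.
2. Acquire stacks through the whole dorsal arbor, keeping orientation, objective and voxel size constant.
3. Have someone code the files. Exclude torn or incompletely imaged arbors before you learn their collection times.
4. Make a maximum projection of each stack. Start the measured region at a consistent landmark, such as the first dorsal branch point.
5. Mark the main branches beyond that landmark, draw their convex hull and record its area in square micrometres.
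6. If you measure both hemispheres, average them so that each brain supplies one replicate.
7. Plot the individual values and report the morning minus evening difference with a confidence interval, allowing for collection day if there were several.

Temperature and membrane-targeted reporters may themselves influence terminal remodelling, but you have used a single temperature and a matched cytosolic label. Fixation also works in your favour, because it lets you capture many flies within each brief collection period. Describe the outcome as a comparison of projected arbor spread.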